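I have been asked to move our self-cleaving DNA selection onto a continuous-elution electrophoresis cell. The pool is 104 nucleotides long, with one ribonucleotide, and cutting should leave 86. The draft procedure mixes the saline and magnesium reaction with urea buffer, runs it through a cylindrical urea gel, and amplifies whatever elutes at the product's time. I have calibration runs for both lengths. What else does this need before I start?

The natural first move is to narrow the collection window. That won't protect me, because this instrument still sorts by mobility. Carried-over cations can hold intact guanine-rich strands in compact folds, even in urea, and I would amplify any that eluted with the product.

So I need to change the sample. I'll add EDTA at twice the magnesium concentration, ethanol-precipitate, wash with 70% ethanol, and dissolve in 7 M urea with EDTA and no added salt. Then comes five minutes at 90 °C and immediate loading. Above all, the cell must be ready before I heat, since leftover salt allows refolding within minutes of cooling.

I also need proof of cutting as soon as an early peak appears. I'll desalt that fraction, heat it, and run it straight away on a slab gel with markers. Anything returning to 104 was never cut. If that material dominates, I'll restart from an early pool, so I should freeze some of each round. I don't know how common this problem is, but that gel will tell me whether we have it.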